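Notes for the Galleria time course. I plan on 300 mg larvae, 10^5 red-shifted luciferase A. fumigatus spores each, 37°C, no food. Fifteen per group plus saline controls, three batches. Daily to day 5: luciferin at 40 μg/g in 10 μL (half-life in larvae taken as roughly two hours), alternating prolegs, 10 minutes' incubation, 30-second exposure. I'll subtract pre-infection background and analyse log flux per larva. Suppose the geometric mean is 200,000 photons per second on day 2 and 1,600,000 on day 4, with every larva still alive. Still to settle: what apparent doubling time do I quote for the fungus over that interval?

The signal rises from 200,000 to 1,600,000 photons per second, which is eightfold, or three doublings in 48 hours. Before attaching that to the fungus, I want to consider whether the light produced per unit of fungus could have changed.

Could daily luciferin build up and brighten the later images? With a two-hour half-life, 24 hours is twelve half-lives, leaving about one part in 4,000 of each dose at the next injection. That is negligible. Even if sick, unfed larvae cleared it four times more slowly, only an eighth would remain each day, and the level would be almost at its plateau by day 2. The difference between days 2 and 4 would then be a few percent at most. With no clearance at all, the accumulated dose would only roughly double over that interval, so carryover cannot plausibly explain an eightfold rise.

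I also wonder about melanisation and the state of the hyphae. Darkening larvae absorb more light, and poorly oxygenated hyphae emit less, either of which would make growth look slower than it is. A twofold loss of light per unit of fungus would mean a true doubling time of 12 hours. Red-shifted emission reduces the absorption problem, however, and nothing here indicates a change that large. It is a reason to keep the word apparent, without applying a correction. Since every larva is still alive, the two geometric means describe the same animals, and their ratio properly represents the average change in log flux.

I would quote an apparent doubling time of about 16 hours between days 2 and 4, based on bioluminescence, equivalent to a growth rate of about 0.043 per hour. I would describe it as an average over that interval and take its confidence interval from the per-larva changes in log flux, allowing for batch.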